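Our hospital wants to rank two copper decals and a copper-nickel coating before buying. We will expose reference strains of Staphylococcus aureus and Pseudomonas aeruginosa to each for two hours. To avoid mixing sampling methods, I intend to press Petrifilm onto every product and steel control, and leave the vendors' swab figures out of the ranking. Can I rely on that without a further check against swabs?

Yes, for a ranking by contact film. Using one method throughout removes the mismatch, so you need no swab calibration. The vendors' figures should stay out because, with some strains of these species, swabs from copper commonly yield hundreds of times fewer colonies. That ratio is too changeable to convert, however well the methods match on steel.

Your ranking will describe film recovery, and swabs might order the products differently. Calculate log10(steel count/product count) for each organism, mark zeros as below detection, and send purchasing the ranking labelled "contact film, two hours."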